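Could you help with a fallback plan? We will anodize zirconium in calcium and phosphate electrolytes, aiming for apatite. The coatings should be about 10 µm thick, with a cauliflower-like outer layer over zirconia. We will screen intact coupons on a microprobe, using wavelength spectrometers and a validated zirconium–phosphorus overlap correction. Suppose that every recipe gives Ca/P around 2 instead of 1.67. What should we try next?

Most people would blame interference between the zirconium and phosphorus lines, but your validated correction covers that. What it doesn't cover is the use of a flat-specimen calculation on a lumpy object. Radiation leaving such an object crosses unpredictable amounts of material, and if two signals are absorbed unequally, their ratio shifts without any change in composition. Better spectral resolution can't repair this.

In your case, phosphorus gives softer X-rays than calcium, so the lobes might preferentially hide it. Calcium-rich deposits on top might also contribute. Both are untested explanations, but either would push Ca/P upward, and you could reformulate a bath that already makes apatite.

On rough anodized titanium, face-on EDS can give ratios up to about 0.5 above those from cross-sections, enough to favor the wrong recipe, and sections appear more consistent with diffraction. For zirconium on a microprobe this is only a suspicion, so test it before changing the electrolyte.

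Take thin-film diffraction patterns, then cut the same coupons perpendicular to the coating. Mount them in conductive resin, polish with diamond and colloidal silica, and check that the outer edge remains. Run at least three traverses per recipe and average the outermost 2 µm of solid coating. Keep the original readings, since wet polishing may dissolve calcium salts. If the ratio drops toward 1.67 where diffraction shows apatite, rank on the sections. If it stays near 2, check for carbonate by infrared and then revisit the bath.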